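Dear colleague,

An immunologist would naturally assume that a probe binding a T cell's receptor finds every cell with that specificity. Yet in tumors, after vaccination against a self antigen, it can find fewer than a test of their response does. The impaired cells probably have receptors too sparse or weak to hold it.

The wider difficulty is that a cell in poor condition can fail an identity test while still being there. Now to your plan.

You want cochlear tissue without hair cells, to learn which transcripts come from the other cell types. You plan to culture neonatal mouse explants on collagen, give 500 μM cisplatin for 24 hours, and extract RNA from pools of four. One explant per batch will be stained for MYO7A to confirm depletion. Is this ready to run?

Your antibody stands where their probe does, and your poisoned hair cells where their impaired T cells do. The mechanisms need not match for the error to be the same. A blank image would pass the batch, and you would credit hair cell transcripts to their neighbours.

So please don't start yet. This exposure leaves nearly all hair cells in place with almost no detectable MYO7A, probably by inhibiting protein synthesis, and a day without drug restores most staining. Meanwhile the supporting cells you want undergo apoptosis.

Pilot lower doses, around 100 to 250 μM, where outer hair cells really die, but expect inner hair cells to survive, so full depletion may need another method. Stain with phalloidin, a nuclear dye and an antibody to cleaved caspase-3. Count any bundle or cuticular plate over an intact nucleus as a remaining hair cell, regardless of MYO7A, and accept a batch only if the positions are truly empty.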